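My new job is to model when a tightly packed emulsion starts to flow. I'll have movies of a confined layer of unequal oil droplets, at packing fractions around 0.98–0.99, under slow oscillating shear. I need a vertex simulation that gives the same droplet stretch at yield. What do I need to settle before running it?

I need the swap cutoff, ℓ = α√((1−φ)/ρ), for packing fraction φ and droplets per area ρ. Waiting for junctions to touch gives α ≈ 2, which gets yielding's trend but misses its values. Swaps look earlier than that, though I'd be leaning on eyeballed frames and a roundabout fit.

So I'll find the elongation where shape change takes half the shear and fit α to it, expecting about double. I'll keep ℓ√ρ under 0.3 for stability, extrapolating where necessary. Until faster imaging shows early collapse, I'll call α a calibration.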